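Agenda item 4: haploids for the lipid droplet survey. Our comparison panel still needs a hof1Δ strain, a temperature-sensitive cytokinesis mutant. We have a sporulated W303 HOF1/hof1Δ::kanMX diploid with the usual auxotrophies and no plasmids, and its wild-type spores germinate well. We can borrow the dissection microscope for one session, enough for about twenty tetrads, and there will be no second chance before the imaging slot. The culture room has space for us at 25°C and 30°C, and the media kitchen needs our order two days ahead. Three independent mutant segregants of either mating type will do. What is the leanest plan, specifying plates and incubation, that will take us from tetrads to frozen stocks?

What you will score is a G418-resistant colony, whereas what you need is a hof1Δ spore that has germinated and divided without acquiring a suppressor. Twenty tetrads contain about forty mutant spores, so numbers are generous unless something removes the whole class. Good wild-type germination clears the sporulation culture, but says little about whether the mutants can complete their first divisions.

Temperature is the obvious threat. Growth at 30°C might save a day, but it may already be partly restrictive, so 25°C is the sensible choice throughout. That does not guarantee permissive conditions, however. W303 carries a defective SSD1 allele and tends to tolerate cell wall and septation defects poorly, and cells lacking Hof1 depend on their remaining septation machinery. Rapid growth on rich medium could push them into lysis, leaving two healthy colonies per tetrad and no plasmid to rescue the others. Slower growth on synthetic medium should be more forgiving. I cannot be sure YPD would fail, but your diploid needs no special medium and synthetic complete covers its auxotrophies, so this protection costs only a little time.

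Scoring must not reintroduce that risk. G418 works poorly with ammonium sulfate, but using glutamate as the nitrogen source solves this and lets one recipe serve throughout. Resistance segregating 2:2 identifies the deletion adequately, and mating type needs no testing. Suppressors mainly gain ground during prolonged passage, so freezing promptly from separate tetrads is sufficient.

Order glutamate-based synthetic complete glucose medium two days ahead: dissection plates, patch plates, and plates with 200 µg/ml G418. Dissect twenty tetrads and incubate at 25°C for five to seven days. Patch colonies, including tiny ones, with and without G418 at 25°C. Freeze three resistant segregants from different tetrads directly from drug-free patches in 15% glycerol. I expect this to work; avoiding YPD guards against a plausible, unproven risk.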